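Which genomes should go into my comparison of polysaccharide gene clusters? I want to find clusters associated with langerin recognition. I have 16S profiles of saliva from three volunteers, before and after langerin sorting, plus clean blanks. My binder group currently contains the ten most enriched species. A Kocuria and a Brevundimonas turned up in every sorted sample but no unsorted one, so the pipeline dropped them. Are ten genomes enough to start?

Test the Kocuria and Brevundimonas in pure culture, along with your ten, before fixing the groups. Your filter may have removed binders too rare to detect before sorting, and their gene clusters with them. Keep the two out of the enrichment ranking, because they have no measured denominator. Admit a strain to the binder group when its langerin staining falls with 20 µg/mL mannan and also with 10 mM EGTA, then use that strain's genome. Either organism might have entered during handling, but that would not tell you whether langerin recognises its surface.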